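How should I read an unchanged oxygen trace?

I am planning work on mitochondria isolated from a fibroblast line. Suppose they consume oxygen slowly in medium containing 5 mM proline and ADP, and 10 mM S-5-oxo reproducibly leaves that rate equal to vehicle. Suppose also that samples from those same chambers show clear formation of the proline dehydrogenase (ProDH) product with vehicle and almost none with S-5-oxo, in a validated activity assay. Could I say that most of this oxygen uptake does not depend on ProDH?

Yes, you could. An unchanged trace is misleading when nobody has shown that the inhibitor blocks the enzyme in that preparation. Isolated mouse kidney mitochondria are the example to remember. Their respiration on 5 mM proline goes through ProDH but shows no detectable response to 10 mM S-5-oxo, whereas liver mitochondria do respond. That is why the usual advice is to begin with tetrahydro-2-furoic acid (THFA) and confirm inhibition before believing a negative.

Your scenario already includes the confirmation. The activity measurement comes from the very chambers that supply the oxygen readings, so the dose, proline concentration, temperature and state of the mitochondria all match. The enzyme is almost entirely stopped while oxygen uptake carries on. Switching inhibitors is unnecessary.

Express both respiration and enzyme activity as percentages of their vehicle values, and show them together with their variation between preparations. Conclude that most of the measured oxygen uptake does not require ProDH under these conditions.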